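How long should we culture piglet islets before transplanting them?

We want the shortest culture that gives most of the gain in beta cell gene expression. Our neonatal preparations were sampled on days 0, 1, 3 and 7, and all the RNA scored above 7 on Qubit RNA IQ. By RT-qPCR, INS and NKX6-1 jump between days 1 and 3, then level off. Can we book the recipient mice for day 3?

Neonatal pig islet RNA from days 0 and 1 is often badly degraded, with an RNA integrity number (RIN) around 2 to 3, yet IQ can still pass it. Such RNA amplifies late, so your jump could reflect improving integrity. Before booking, run the leftover RNA on a Bioanalyzer. Presume early samples fail until tested, and choose the date using only samples with similar RIN, preferably 7 or higher. Evidence about IQ remains limited, so trust it alone only after checking it against RIN and reference-gene Ct across good and bad extracts.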